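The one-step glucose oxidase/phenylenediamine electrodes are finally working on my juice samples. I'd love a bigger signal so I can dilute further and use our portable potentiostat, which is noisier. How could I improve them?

I'd platinize the electrode before applying your existing coating. The rough surface holds more enzyme and oxidizes peroxide more efficiently, often giving several times the signal. Try about 10 mM chloroplatinic acid in 0.1 M HCl at −0.1 V versus Ag/AgCl for one to five minutes, then rinse well. Background current and settling time will rise too, so judge the result by signal-to-noise on the portable instrument.

Other good options are:

- Use a larger electrode or a longer exposed wire. This is the simplest route, since current scales with area and the chemistry stays the same.
- If your bath uses dilute o-phenylenediamine, say 5 to 20 mM, try 300 mM at the same pH. Concentrated monomer can trap much more active enzyme. It doesn't help in every setup, so compare glucose slopes on a few electrodes made each way.
- Add enzyme on top. Dip in roughly 20 mg/mL glucose oxidase with similar albumin, dry, and crosslink in glutaraldehyde vapor for about 15 minutes in a hood. Two or three thin coats help, though the response slows and the linear range may shrink.
- Reduce the noise. Run on battery, use short shielded leads and a metal box connected to instrument ground, and average 10 to 20 seconds of steady current.

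Longer polymerization won't add much, because the film limits its own growth.

Recheck ascorbate rejection after any change, since rough platinum is harder to seal and dilution doesn't improve the ratio of vitamin C to glucose. Dilute in buffer near pH 7, and keep a few current electrodes for comparison.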